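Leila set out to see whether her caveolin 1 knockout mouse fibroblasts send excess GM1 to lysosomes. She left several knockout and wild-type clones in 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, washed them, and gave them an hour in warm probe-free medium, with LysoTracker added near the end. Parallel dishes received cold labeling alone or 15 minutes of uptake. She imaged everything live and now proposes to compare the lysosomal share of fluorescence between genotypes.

A quick verdict of normal sorting would be unsound if it rested only on minutes of uptake after a cold pulse. Caveolae are a slow, minor pathway, and the consequences of losing them emerge after hours of lipid excess. Leila's cells had the probe continuously for 3 hours before their chase, so that concern does not apply. Her comparison can go ahead with the images she has.

For each cell, she should divide background-corrected BODIPY intensity inside the LysoTracker mask by the whole-cell value. Offsetting one channel by more than a punctum's width will estimate chance overlap. She should then average within clones and compare genotypes, confirming that the cold and 15-minute dishes match.

A higher share in knockouts would support lysosomal accumulation under lipid excess, while similar shares would mean that no defect was detected under suitable conditions. Neither outcome establishes what happens at normal lipid loads or in animals. Because results from other groups are mixed, she should check that her clones agree and test any difference by restoring caveolin 1.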